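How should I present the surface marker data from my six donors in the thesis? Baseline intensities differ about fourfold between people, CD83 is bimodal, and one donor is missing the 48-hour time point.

Plot every donor individually, with one panel per marker, time on the horizontal axis and a consistently coloured line for each person.

- For unimodal markers, show median fluorescence intensity on a log axis. Add fold change from each donor's baseline to make responses comparable.
- For CD83, report percentage positive, gated using a fluorescence-minus-one control, because an overall median misrepresents two populations. Include representative histograms showing the gate.
- Keep the incomplete donor, leave the missing point blank, and state in the legend that n = 5 at 48 hours and why.

Analyse log intensities and logit-transformed CD83 proportions using a mixed-effects model with donor as a random effect, which accommodates the gap. For a few planned comparisons, paired t-tests with Holm correction are fine. Report effect sizes with 95% confidence intervals.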